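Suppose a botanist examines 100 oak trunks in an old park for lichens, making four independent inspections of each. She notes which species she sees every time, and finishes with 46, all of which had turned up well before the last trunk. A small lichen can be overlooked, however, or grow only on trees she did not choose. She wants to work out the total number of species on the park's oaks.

A hasty analyst would blame high richness R-hat on insufficient data.

With detection probability p, four inspections reveal a resident lichen with probability d = 1 − (1 − p)^4. Given occupancy ψ, it escapes everywhere with probability (1 − ψd)^100. Average this across a pilot fit's community distributions.

Averages near zero are where data-augmented occupancy models (JAGS, Beta(0.001, 1) inclusion) converge worst: inclusion indicators rarely switch, so R-hat can pass 1.5, even becoming infinite. Disperse initial indicators, diagnose hyperparameters separately, and disclose sticking traces. Large averages generally bring better mixing but broad, often exaggerated totals.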